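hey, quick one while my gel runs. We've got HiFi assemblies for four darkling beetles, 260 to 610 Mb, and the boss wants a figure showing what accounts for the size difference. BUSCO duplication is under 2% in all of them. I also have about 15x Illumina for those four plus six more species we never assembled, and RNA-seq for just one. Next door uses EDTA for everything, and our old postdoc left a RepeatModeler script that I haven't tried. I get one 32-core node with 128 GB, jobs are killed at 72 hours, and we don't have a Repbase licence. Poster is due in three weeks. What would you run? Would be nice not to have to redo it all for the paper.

I'd run RepeatModeler2 with -LTRStruct on each assembly, merge the libraries, and run RepeatMasker on all four with that one library. Repeats are the likely explanation given the low duplication, and you don't need Repbase. EDTA works, but was built around plants and tends to do less well on LINEs, which matter in beetles.

Check the postdoc's script on the smallest genome today. Allow roughly one to two days each on 32 cores, as separate jobs; -recoverDir resumes interrupted rounds. Cluster with cd-hit-est at 80% identity and coverage, remove host genes, then mask with -lib, -xsmall and -a. Both tools can miss long satellite arrays, so hardmask interspersed repeats in a copy and run Tandem Repeats Finder by scaffold (`2 7 7 80 10 50 500 -d -h -l 10`), raising 500 to 2000 if that finds appreciably more. Merge overlapping hits with RepeatMasker's so each base counts once.

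Plot stacked bars in Mb beside the phylogeny, showing each transposon class, tandem repeats, unclassified repeats and unmasked sequence. Expect plenty of unclassified, and treat the class split as pipeline-dependent. The -a output also gives you divergence landscapes for spotting recent expansions.

Meanwhile, check assembly sizes against Illumina k-mer estimates, which will be rough at 15x. Darkling beetles can be very rich in satellites that even HiFi assemblies underrepresent, so run dnaPipeTE at about 0.25x on those four, with mitochondrial reads removed. Add the other six if time allows, in their own read-based comparison.

Skip the RNA-seq for now. For the paper, keep versions fixed, curate the most abundant families and just remask.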